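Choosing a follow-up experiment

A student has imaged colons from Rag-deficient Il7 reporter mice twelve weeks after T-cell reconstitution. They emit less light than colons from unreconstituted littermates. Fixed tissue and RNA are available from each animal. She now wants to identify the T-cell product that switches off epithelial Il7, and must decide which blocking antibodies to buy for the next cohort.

A colon's brightness arises from two quantities: how many cells carry an active reporter, and how active each one is. In lymphopenia, unused IL-7 increases the first by driving epithelial hyperplasia, while apparently reducing the second through receptor-dependent feedback. T cells consume the surplus and can reverse both effects. The organ dims even though each remaining cell may express more Il7, so the proposed inhibitor may not exist.

Before buying antibodies, the student should measure Il7/β-actin. Epithelial loss removes target and reference together and largely drops out of this ratio. She should also count producers and calculate:

Relative activity per producer ≈ relative light ÷ relative producer number.

If both measures rise, the useful follow-up concerns consumption. T cells lacking the IL-7 receptor should leave hyperplasia intact, provided they engraft. Rag-deficient hosts lacking the receptor should start with higher Il7 mRNA and be unaffected by transfer.

Findings vary among laboratories, which makes checking her stored tissue essential. A search for an inhibitor becomes reasonable if activity per producer actually falls.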